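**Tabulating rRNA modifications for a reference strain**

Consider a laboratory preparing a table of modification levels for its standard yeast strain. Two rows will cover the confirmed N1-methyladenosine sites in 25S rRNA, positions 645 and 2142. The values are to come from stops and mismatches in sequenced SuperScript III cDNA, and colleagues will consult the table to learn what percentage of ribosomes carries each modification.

A column headed "percent methylated" would mislead them. These sites are equally methylated and their flanking bases look alike, yet with this enzyme the signal approximates the true level at 645 and falls well short at 2142.

Calculate each entry as 100 × (stops + mismatches)/(stops + all reads passing through). Head the column "stop-and-mismatch signal", and explain in the legend that each value is a plausible lower bound, so a smaller entry need not mean less methylation. Reserve the heading "percent methylated" for independent, site-specific measurements.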